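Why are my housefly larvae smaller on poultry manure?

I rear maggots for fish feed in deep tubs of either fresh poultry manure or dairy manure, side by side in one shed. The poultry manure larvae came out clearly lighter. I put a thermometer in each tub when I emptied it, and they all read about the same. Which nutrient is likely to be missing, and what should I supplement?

Matching final readings can arise when one tub is cooling from an early microbial peak while another is warming as its larvae grow. Days before, they could have been 20 °C apart. Your earlier temperatures are unknown, so heat and nutrition both remain possible.

Before buying supplements, run another batch and measure every tub's core at least daily from filling. Weigh some larvae daily too, and look for slowing during or after a peak. If the temperature curves differ, your weights reflect the manure together with the conditions it created.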